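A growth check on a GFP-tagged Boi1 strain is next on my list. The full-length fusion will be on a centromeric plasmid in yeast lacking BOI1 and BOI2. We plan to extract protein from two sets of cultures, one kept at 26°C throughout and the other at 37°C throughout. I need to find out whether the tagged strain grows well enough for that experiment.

I remember that some full-length boi1 mutants grow at 26°C and 37°C while failing at 35°C. That would matter if I were hunting for conditional alleles or declaring this fusion free of temperature sensitivity. Our cultures, though, will sit at two fixed temperatures, and I can test both directly. A defect at 35°C wouldn't alter either answer. I'll spot dilutions beside the untagged control at 26°C and 37°C, read them after two days, and approve the strain for those two conditions if it keeps up with the control.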